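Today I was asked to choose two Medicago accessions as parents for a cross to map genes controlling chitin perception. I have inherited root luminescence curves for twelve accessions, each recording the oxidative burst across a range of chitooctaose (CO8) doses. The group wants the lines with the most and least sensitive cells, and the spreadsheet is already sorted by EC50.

I can't trust that ranking yet. Root chitinases can consume around half the CO8 in ten minutes, so an "insensitive" parent might just digest it faster, and we would end up mapping degradation. I'll redo the curves with 30 minutes in 1 mM acetazolamide first, then keep that concentration alongside CO8 to restrain the enzymes throughout. Matched solvent wells will run beside them. I expect bigger bursts, but can't predict whether the order changes. I'll choose from the inhibited EC50 values, checking the candidates' remaining CO8 by mass spectrometry because inhibition is incomplete.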